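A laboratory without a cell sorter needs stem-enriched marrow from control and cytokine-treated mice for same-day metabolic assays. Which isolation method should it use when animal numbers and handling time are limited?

Use immunomagnetic lineage depletion. It takes about 30 to 60 minutes, leaves the wanted cells unlabeled and usually yields enough to keep each mouse as a replicate. Crush femurs, tibias and hips, keep everything cold, and expect roughly one to three million cells per mouse, mostly progenitors.

- Choose CD117 positive selection if treatment floods the marrow with myeloid cells that deplete poorly, provided c-Kit expression holds up.
- Add CD117 selection after depletion when purity matters more than time and yield.
- Avoid Sca-1 selection, because interferons and other inflammatory cytokines induce it.

For Seahorse, start with 100,000 to 200,000 cells per coated well in the 96-well format. If you have an analyzer, phenotype an aliquot of each preparation, since shifts in composition can masquerade as metabolic changes.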